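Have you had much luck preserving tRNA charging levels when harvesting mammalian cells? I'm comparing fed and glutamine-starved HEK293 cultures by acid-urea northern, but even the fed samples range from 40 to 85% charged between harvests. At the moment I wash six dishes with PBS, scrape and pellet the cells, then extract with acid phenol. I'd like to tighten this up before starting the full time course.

The likeliest culprit is the time spent washing, scraping and pelleting. Charged tRNA turns over in seconds, so PBS starts starving your fed cells. I'd lyse directly on the dish.

1. Take one dish from the incubator at a time, aspirate, skip the wash and immediately add cold TRIzol, about 1 to 2 mL per 10 cm dish, on ice.
2. Keep the extraction cold and acidic. Dissolve the RNA in 10 mM sodium acetate, pH 4.5 to 5, with 1 mM EDTA, omit heating, and freeze aliquots at −80 °C.
3. Match confluence and refeed at a fixed time, say two hours before starting. Use fresh glutamine, which decays in medium, and dialyzed serum in both arms.
4. Run the gel cold, including a control deacylated at pH 9 and 37 °C for 30 to 60 minutes.

Before the time course, compare three fed dishes by each method, recording harvest order. Direct lysis should give tighter values, typically around 80% or higher. If scatter remains, spike a precharged foreign tRNA into the lysate: variable spike charging implicates processing, while stable charging points to the cultures. If the glutamine tRNA bands resolve poorly, switch to periodate oxidation with qPCR.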